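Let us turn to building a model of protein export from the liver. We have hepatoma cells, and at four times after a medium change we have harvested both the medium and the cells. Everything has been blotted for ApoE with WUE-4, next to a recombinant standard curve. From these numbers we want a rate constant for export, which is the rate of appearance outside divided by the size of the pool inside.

Before you divide, ask whether a molecule counts equally in the numerator and the denominator. Here it may not. Exported ApoE can carry much more sialic acid than the cellular pool, and WUE-4 responds weakly to those forms. Your rate constant would come out too small. Boiling in SDS leaves the sugars attached, and your standard curve cannot tell you how much of each sample the antibody missed.

So go back to the bench. Make the lysates in 1% Triton X-100 with protease inhibitors, because SDS can kill the enzyme we need. Halve every medium and every lysate. One half gets broad-specificity neuraminidase, the other gets buffer, and both spend an hour at 37°C. Load them side by side. You want the slow bands to merge into a faster one, with no further brightening on longer digestion.

Now compute your slope and pool from the digested lanes, scaled to the whole dish. There is no established correction factor, so let the mock lanes show you your own bias. And remember that the slope is still net of reuptake and degradation.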